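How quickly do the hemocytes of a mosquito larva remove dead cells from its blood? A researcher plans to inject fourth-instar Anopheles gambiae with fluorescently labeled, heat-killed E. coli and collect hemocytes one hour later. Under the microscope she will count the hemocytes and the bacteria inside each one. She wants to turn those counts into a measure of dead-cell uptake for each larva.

Match the injected material to the process being measured, which here means keeping the heat-killed cells. Killing the inoculum causes trouble when it stands in for larval infection in a test of adult immunity. In Anopheles gambiae, heated E. coli given to larvae has almost no effect on loads in challenged adults, while live cells lower them by roughly 60–80%. This researcher is asking about dead cells themselves, within the larva, and infers nothing about adults.

The measure follows from how the counts arise. Dead bacteria cannot divide, so each one inside a hemocyte was engulfed during that hour. Exclude bacteria that are merely stuck to the surface, by quenching external fluorescence or by optical sectioning. If N hemocytes are scored and P of them contain a total of B bacteria, the fraction taking part is P/N and the mean content of those cells is B/P. Their product, B/N, is the number of engulfed bacteria visible per hemocyte at one hour.

She should inject the killed preparation as planned and calculate B/N with each larva as one replicate.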